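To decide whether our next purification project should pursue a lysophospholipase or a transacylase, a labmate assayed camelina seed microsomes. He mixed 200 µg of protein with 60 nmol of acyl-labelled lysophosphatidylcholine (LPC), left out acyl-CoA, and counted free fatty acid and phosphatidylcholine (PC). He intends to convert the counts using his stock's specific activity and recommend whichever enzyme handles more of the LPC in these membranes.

This assay could select the wrong enzyme, because flooding membranes with LPC can push the main product from PC to fatty acid. He should measure camelina's own pool (safflower's is near 14 nmol/mg) and repeat at a matching dose. Bracketing it from half to fivefold will test the shift, which is not well established. He should credit labelled diacylglycerol to transacylation, as it probably arises from PC. Amounts calculated from the stock specific activity then need multiplying by (added + endogenous LPC)/added LPC to allow for dilution. The choice of target should wait.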